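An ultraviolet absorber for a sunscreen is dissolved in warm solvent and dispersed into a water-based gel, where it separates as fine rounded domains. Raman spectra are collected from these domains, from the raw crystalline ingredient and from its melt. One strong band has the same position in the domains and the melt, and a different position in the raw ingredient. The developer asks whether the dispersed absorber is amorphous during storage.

The natural first move is to equate matching positions with matching states. However, vibrational frequency scales as √(k/μ), with effective stiffness k and reduced mass μ. Packing perturbs k, and different packings can perturb it equally. Hence the match disfavors only the measured crystal. Roundness adds nothing decisive, since crystals can inherit a droplet's boundary.

What distinguishes crystals is periodicity, which produces sharp diffraction peaks. Therefore, collect X-ray patterns from undried surface and interior gel throughout storage, against a blank gel. Conclude amorphous, within detection limits, only where absorber peaks are absent and its whole Raman spectrum matches the melt.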